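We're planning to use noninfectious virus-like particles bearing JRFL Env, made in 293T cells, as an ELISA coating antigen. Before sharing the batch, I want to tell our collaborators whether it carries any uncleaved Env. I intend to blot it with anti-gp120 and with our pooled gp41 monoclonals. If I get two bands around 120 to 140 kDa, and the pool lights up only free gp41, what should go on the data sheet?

Add a parallel blot probed with 2F5 at 2 µg/ml before you fill in the sheet. This antibody recognizes the membrane-proximal external region of gp41, so confirm that your construct retains its epitope.

My reason comes from REJO particles made in 293T cells. There, a seven-monoclonal gp41 cocktail gives strong free gp41 and no doublet staining, yet 2F5 weakly marks the upper band, probably because it contains gp160. JRFL from 293T cells also gives the doublet, but the antibody disagreement isn't established for that strain, so this is a starting point that needs controls.

Include Env-free particles and known gp160, loaded to equal your upper band's anti-gp120 signal. Comparable, specific 2F5 staining of the standard and that band favors precursor. If your pool detects the matched standard while missing your band, that weighs against precursor. Bright free gp41 alone tells you only that some cleavage occurs.

If 2F5 stains both and the pool misses both, write "cleaved Env present; upper band probably contains gp160," and give no percentage.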